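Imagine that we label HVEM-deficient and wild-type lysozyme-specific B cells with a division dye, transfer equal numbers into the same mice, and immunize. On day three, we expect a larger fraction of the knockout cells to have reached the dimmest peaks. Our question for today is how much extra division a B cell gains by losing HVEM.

You will be tempted to read the answer off that gap. But wild-type cells divide less beside these competitors, and their slowing can make up most of it. So give a second, equally large group of mice the same wild-type reference cells mixed with wild-type littermate cells, keeping everything else identical. Knockout minus littermate tells you what the knockout gained. Reference beside knockout minus reference beside littermate tells you how the neighbors changed. Put a confidence interval on each, counting mice as replicates, and when the neighbors have moved, report both changes.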